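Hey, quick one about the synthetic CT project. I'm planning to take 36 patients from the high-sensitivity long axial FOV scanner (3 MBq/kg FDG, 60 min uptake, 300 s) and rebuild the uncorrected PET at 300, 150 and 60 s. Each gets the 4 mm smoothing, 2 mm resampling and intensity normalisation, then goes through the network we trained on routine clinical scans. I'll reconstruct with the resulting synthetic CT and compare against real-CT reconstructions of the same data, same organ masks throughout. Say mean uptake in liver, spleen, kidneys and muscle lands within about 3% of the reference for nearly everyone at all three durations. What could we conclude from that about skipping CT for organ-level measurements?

I'll start with the coincidences, which are the same in both arms at each duration. Shortening to 60 s discards four fifths of them, so I wonder whether the network gets enough signal. On a high-sensitivity long axial FOV scanner, that should still be broadly comparable to routine clinical counts. Smoothing removes fine detail and much of the noise, resampling supplies the intended grid, and normalisation discards the absolute scale. That last loss is harmless, because the network only supplies an attenuation map and the final activity comes from the original emission data.

Next I ask whether the real CT leaks into the test arm and flatters the agreement. An input reconstructed without attenuation or scatter correction carries no patient CT information, and the synthetic map then drives both corrections. Sharing emission data cancels counting noise, but an attenuation error would remain in just one arm. Since a centimetre of missing soft tissue changes a line's correction by roughly 10%, agreement within 3% is a meaningful test.

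Finally, the voxels are averaged within masks, where local errors can cancel. A misplaced diaphragm or rib could bias a small region considerably while barely moving the organ mean. That would matter for lesions, but organ means are what you want. Identical masks properly isolate the correction error, although if they come from CT, a fully CT-free workflow will need another way to draw them.

I would conclude that synthetic CT can replace real CT for attenuation and scatter correction of mean FDG uptake in liver, spleen, kidneys and muscle, to about 3% in most patients like these, on this scanner and down to 60 s. It would also show that the network transfers adequately with your preprocessing. I'd describe the few exceptions and keep the claim to those organ means, since lesion uptake and other tracers haven't been tested.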